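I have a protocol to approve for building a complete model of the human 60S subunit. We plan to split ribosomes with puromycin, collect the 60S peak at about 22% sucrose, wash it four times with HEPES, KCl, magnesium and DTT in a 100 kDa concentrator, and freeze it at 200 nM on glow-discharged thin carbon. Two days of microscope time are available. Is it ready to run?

The washes remove a major ingredient of the starting solution while pressing the sample against a membrane, and next comes a very thin film. An ingredient that looks like mere carryover can be what lets a delicate complex survive such encounters.

Our wash buffer has no sucrose, so four rounds will leave next to none. That helps contrast, but free human 60S can aggregate and denature without it, carbon support notwithstanding. Surface protection is only the suspected explanation. Either way, we risk spending two days on clumps, or on particles missing the outer rRNA that a complete model needs.

I'll revise the protocol so that sucrose stays in during both concentration and freezing. The washes become a single sixfold dilution, to 12% sucrose and 90–100 mM KCl. For our pool, the diluent needs (6 × 12 − 22)/5, or 10% sucrose. We then concentrate to about 2 µM and dilute tenfold into sucrose-free grid buffer before plunging, giving 1.2%. Since that figure rests on few preparations, we'll screen a little above and below it for clumping and contrast before the session.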